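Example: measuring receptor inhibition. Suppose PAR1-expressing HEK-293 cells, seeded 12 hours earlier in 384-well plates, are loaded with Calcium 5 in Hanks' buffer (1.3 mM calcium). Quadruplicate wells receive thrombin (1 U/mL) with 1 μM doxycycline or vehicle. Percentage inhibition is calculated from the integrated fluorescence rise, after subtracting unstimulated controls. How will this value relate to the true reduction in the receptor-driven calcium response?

Let's imagine that our percentage turned out wrong although the vehicle and unstimulated wells looked perfect. Those controls establish the full response and the baseline, but they cannot see something that changes only how a stimulated cell produces light. So we work backwards from the fluorescence to the calcium.

Could doxycycline absorb the light or add its own? It absorbs mainly in the near ultraviolet, while we excite the dye at around 485 nm. At 1 μM over a few millimetres, attenuation is negligible, and any steady fluorescence drops out when we measure the rise.

One step back, the dye could compress the response. Fluorescence flattens as calcium approaches saturation, so a strong thrombin peak may be under-reported more than an inhibited one. That would make us understate inhibition somewhat. A large error would require the dye to stay near saturation for much of the recording, whereas PAR1 gives a brief peak and we integrate the decay too. An ionomycin maximum would show how much headroom we have.

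Further back, tetracyclines bind calcium, so could doxycycline simply remove the ion? We have 1 μM drug against 1,300 μM calcium. Even two ions per molecule would remove only about 0.15%, and the early signal comes mainly from internal stores anyway. Inside the cell, the drug has little time to accumulate, binds calcium far more weakly than the dye does, and meets a large excess of competing magnesium. Chelation is much too small to mimic meaningful inhibition.

We should therefore expect the calculated percentage to track the true reduction in the receptor-driven calcium response reasonably closely, with at most a modest underestimate from dye curvature. If doxycycline does nothing, we should read about zero, and a clear decrease means a smaller calcium response at this thrombin dose. Whether the drug acts on PAR1 itself, on thrombin or downstream is a separate question.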